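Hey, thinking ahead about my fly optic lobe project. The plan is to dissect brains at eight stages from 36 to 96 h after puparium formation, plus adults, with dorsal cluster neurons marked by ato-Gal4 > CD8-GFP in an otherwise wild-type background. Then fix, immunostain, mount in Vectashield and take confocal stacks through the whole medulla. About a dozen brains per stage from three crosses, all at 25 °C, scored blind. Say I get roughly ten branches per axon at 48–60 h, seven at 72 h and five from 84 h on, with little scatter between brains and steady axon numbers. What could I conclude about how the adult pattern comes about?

A falling count could mean either that branches disappear or that you stop seeing them, so I'd first consider the label. If ato-Gal4 output weakened with age, or antibody penetrated older neuropil less well, thin branches could drop below detection. But that would have to hide half the branches, consistently between brains, while sparing every axon, and then stop worsening at 84 h. CD8-GFP is a fairly stable membrane marker that shows fine processes well, and adult fly brains are routinely stained whole. Unless the surviving branches look barely detectable, this is unlikely.

The handling could also affect the count. Fixation can lose delicate filopodia, while glycerol-based Vectashield and coverslip pressure can shrink or flatten tissue, making neighbouring branches harder to separate. These effects mostly alter lengths and spacing, however, and should be at least as severe in the soft, finely branched young brains. They would tend to understate your early excess. Coverslip spacers and one definition of a branch across stages should be enough.

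The real limit is that each brain gives you one moment. Ten branches becoming five could mean that five persist while five are removed, or that many form and retract until five stabilise. Either way there is net elimination, and steady axon numbers argue against the loss of highly branched neurons as its cause.

You could therefore conclude that the adult pattern arises through overproduction of branches followed by pruning, with a net loss of about half between 60 and 84 h and the adult number reached before eclosion. You couldn't yet say which branches survive, what selects them, or whether the others retract or fragment. Live imaging of cultured pupal brains across that window would be the natural next step.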